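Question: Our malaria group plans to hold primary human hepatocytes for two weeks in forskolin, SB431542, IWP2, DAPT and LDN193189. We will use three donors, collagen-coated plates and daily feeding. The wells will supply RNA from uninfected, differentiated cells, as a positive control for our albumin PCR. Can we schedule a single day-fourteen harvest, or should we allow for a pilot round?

Best answer: Your timetable rests on a borrowed mixture, and such recipes can disappoint when asked to deliver something other than what they were selected for. This one does so in Plasmodium falciparum assays. It keeps the host differentiated, and three of its ingredients help the parasite individually, yet schizonts do no better than in B27-supplemented base medium, and probably worse. Nobody knows why. Anyone scoring parasites would need time to choose additives singly.

For that problem to arise, though, your result must depend on parasite growth, and your wells stay uninfected. You want hepatocytes that retain their differentiated character, which is exactly what the cocktail is established to provide.

Use all five compounds as planned, with no round of medium comparisons. Feed daily, harvest the three donors on day fourteen, and extract the RNA as usual.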